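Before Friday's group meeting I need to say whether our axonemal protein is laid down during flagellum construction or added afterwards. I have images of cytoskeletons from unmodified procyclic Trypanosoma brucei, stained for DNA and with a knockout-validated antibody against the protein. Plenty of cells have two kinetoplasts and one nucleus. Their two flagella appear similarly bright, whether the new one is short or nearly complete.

When does matching brightness mislead? The case I remember involves endogenous C-terminal fusions. A protein that normally accumulates in mature flagella can turn up evenly in both once tagged, while still sitting in the axoneme. The suspected reasons are loss of the gene's own 3′ untranslated region and interference from the tag. With such a line, I would want an N-terminal fusion or a tag-free measurement before assigning a time.

My slides already are a tag-free measurement. The locus is untouched, and the antibody detects protein made under its normal regulation. Building fusions would add work to exclude something that cannot have happened here.

So I'll do the ordinary analysis. I'll trace both flagella in each dividing cell, subtract local background, and divide each total by the traced length, setting aside signals too faint to measure. Then I'll graph the posterior, new flagellum's value relative to the old one's across the range of new flagellum lengths. If it stays close to one, as the images suggest, I'll tell the group that the data support incorporation of the native protein during construction.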